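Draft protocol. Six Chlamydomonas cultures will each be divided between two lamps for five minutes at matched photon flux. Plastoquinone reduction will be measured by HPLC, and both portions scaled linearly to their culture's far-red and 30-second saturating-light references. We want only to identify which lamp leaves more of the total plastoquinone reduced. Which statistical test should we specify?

Comments. Variation between cultures is already handled, because each one sees both lamps.

The exposures do outlast the upper reference, which allows slowly accessible material to contribute. Minutes of light can reduce more plastoquinone than that reference does, probably by exchange with stores, so scores can pass 100%. This misleads anyone who reads them as literal percentages of the photoactive pool.

You are asking only for an ordering of total reduction. Subtracting the same number from both members of a pair and dividing by the same positive span cannot reverse it, wherever the plastoquinol resides.

1. Scale the samples as drafted.
2. Note which lamp scores higher in each culture.
3. Apply a two-sided sign test, which needs all six pairs to agree for significance at 5%.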